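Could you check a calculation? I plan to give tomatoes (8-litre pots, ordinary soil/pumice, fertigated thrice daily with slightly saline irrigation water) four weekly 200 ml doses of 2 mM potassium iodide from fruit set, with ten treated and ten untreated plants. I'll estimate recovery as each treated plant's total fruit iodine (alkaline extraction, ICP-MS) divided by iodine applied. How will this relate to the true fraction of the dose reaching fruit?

Each plant receives 4 × 0.2 litres × 2 mM, which is 1.6 mmol, or about 203 mg of iodine. The calculation credits all fruit iodine to that dose, although some comes from water and soil, and this background does not cancel in the ratio.

As rough estimates, 100 to 200 litres of irrigation water at 10 to 50 µg per litre would supply 1 to 10 mg, while the soil might hold another 5 to 20 mg, mostly bound. Both are small beside 203 mg of soluble iodide. Untreated tomatoes typically contain a few to a few tens of micrograms per kilogram, so a 3 kg crop might hold roughly 0.03 mg. Even a recovery of only 0.5% would put 1 mg in the fruit, making background about 3% of the measured amount. It would become important only if recovery were a few hundredths of a percent or the water were exceptionally rich in iodine, and the untreated plants would reveal that.

Analytical error does not cancel either, because the numerator is extracted from fruit while the denominator is known from weighing. Incomplete extraction would lower the estimate, and dissolved carbon and salts can shift the ICP-MS response relative to clean standards. However, alkaline extraction limits iodine volatilisation and carryover, and with ordinary internal standardisation and matrix matching, the remaining error should be roughly 10% of the result or less.

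The estimate should therefore be close to the true fraction reaching the fruit, with a slight upward bias from background that is probably smaller than the variation between plants. The denominator should be 203 mg of iodine, rather than 266 mg of potassium iodide, and the numerator should cover all harvests. Subtracting the untreated mean is an easy refinement, but is unlikely to change the conclusion.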